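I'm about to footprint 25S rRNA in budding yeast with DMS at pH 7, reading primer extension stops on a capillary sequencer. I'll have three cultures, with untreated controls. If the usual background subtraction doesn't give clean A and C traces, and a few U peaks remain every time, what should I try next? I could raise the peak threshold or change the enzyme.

Both options define clean data by how standard residues behave. Natural polymers also contain modified residues, whose real signals can look like errors under that definition.

Yeast rRNA is rich in pseudouridine, which in human RNA seems to react with DMS more readily than uridine. Tuning those peaks away could erase evidence of it. I only suspect this in yeast, and labs have had inconsistent results, so check.

Keep the recurring U peaks in your profile as possible pseudouridines, and compare their positions with the yeast modification map. Then treat DMS-free RNA with CMCT, reverse at pH 10.4 for four hours at 37 °C, and run it beside a control without CMCT. A pseudouridine should give a CMCT-dependent stop. Do that before blaming the enzyme or the fold.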